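Two genes can correlate in bulk RNA sequencing merely because both track library size. I read that one scaling factor per sample assumes all counts grow proportionally, and genes that don't are left with a trend.

My other reading concerned two reporters competing for a polymerase. Adding polymerase can lower the weaker one's output yet improve its normalized score, because its reference, the same reporter run alone, also drops. Both corrections assume behavior that their denominators lack.

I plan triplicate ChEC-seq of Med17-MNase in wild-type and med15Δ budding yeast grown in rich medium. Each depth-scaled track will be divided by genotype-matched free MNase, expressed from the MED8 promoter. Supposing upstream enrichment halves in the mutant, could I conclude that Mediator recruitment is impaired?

My divisor is also exposed to what I'm varying, so its movement could pass for my effect. Fusion signal is my reporter output, and free MNase is my scaling factor or solo reporter. The deletion could change its expression and cleavage in ways that survive depth scaling. Doubled control signal would halve enrichment with binding intact, so I couldn't yet conclude anything.

I'll blot both proteins and overlay the scaled control tracks. If either differs by genotype, I'll divide each gene's upstream 500 bp by the 500 bp centered on its transcription end site in the same library. Those ends are accessible, should lack Mediator, and share the enzyme dose. I'll score free MNase separately, and infer reduced recruitment across a gene set only if the fusion's ratio falls while the control's stays low and steady.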